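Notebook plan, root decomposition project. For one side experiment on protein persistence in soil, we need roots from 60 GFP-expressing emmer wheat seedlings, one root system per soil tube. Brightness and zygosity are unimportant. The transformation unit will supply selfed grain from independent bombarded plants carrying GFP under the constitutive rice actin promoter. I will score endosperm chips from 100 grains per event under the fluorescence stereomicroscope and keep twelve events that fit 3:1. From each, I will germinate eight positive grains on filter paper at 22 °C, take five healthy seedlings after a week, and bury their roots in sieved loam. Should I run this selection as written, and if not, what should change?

Scoring grain for a 3:1 ratio is a way of finding events that segregate as one expressing locus. It works because endosperm and embryo normally inherit the same parental alleles, so a chip reports the seedling's genotype. That holds in emmer, whose tetraploid genome pairs and segregates like a diploid's. Triploid endosperm will vary in brightness with dosage, but I don't care about brightness or zygosity.

What I need in each tube, though, is GFP protein in roots, so the chip also has to predict expression in another tissue. Rice actin is normally active in wheat roots, and in an established line I would trust that. These are the first progeny of independent bombarded plants, which often carry multiple or rearranged copies at one locus. Such a locus can segregate neatly and glow in endosperm while being silenced in the seedling. Nothing in my plan looks at a root, and a silent event could put five blank root systems into soil, where missing GFP would later read as rapid degradation.

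The numbers worry me less. A hundred grains separates 3:1 from 15:1 well enough, and a misjudged locus number wouldn't hurt this experiment. Chipping spares the embryo, so five healthy seedlings from eight is reasonable, and any shortfall can come from another event's spares.

Can I close the expression gap cheaply? At one week the roots will be lying clean on filter paper, and I already have the microscope. Wheat roots autofluoresce somewhat, so dim positives need a nontransgenic comparison. Looking takes perhaps an hour and consumes nothing.

I will run the selection with one addition: before burial, check each seedling's roots against same-age nontransgenic roots and use only those with clear GFP fluorescence, filling gaps with positive spares from any event. I expect most events to pass, but root silencing is a real risk that endosperm scoring cannot exclude.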